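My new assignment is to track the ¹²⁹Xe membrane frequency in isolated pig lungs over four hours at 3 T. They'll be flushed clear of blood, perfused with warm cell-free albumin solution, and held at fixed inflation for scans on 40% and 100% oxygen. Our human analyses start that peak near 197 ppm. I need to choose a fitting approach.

Human starting values, pig tissue and changing oxygen sound like trouble. An imported setting fails when it encodes something that the new subject does differently. In living pigs, that is the red cell resonance, which moves down with oxygenation while the human one moves up. It seems to slip about 2 ppm across these mixtures despite saturation, and so needs calibrating against arterial oxygen pressure in pigs.

That problem requires red cells, and these lungs will have none. There is no such peak to misplace or to overlap my signal, and the membrane peak barely responds to this oxygen step even in intact pigs. I don't need an oxygen calibration. I'll use the ordinary time-domain fit, with a Lorentzian gas line and a Voigt membrane line started at 197 ppm.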